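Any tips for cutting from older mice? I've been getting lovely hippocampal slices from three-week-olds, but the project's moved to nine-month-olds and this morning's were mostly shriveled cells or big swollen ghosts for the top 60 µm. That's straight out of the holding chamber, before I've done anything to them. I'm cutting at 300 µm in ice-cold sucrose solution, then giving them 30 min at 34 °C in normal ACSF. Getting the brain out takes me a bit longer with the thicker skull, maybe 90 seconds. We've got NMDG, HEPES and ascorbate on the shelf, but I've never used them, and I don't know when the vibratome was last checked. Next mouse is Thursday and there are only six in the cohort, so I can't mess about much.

I'd switch to NMDG recovery and perfuse transcardially with chilled NMDG solution under deep anesthesia, if your protocol allows, making those 90 seconds less critical.

Use (mM) 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 5 ascorbate, 3 pyruvate, 2 thiourea, 10 MgSO4 and 0.5 CaCl2. Titrate to pH 7.3 to 7.4 with HCl before adding divalents, aiming for 300 to 310 mOsm. Missing thiourea or pyruvate needn't delay you.

Cut in this, well carbogenated, recover in it for 12 minutes at 34 °C, then rest slices for an hour in room temperature ACSF.

Before Thursday, check vertical blade vibration, which also kills superficial cells, fit a new blade and rehearse on a surplus adult. Judge slices after resting, and look below 60 µm.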